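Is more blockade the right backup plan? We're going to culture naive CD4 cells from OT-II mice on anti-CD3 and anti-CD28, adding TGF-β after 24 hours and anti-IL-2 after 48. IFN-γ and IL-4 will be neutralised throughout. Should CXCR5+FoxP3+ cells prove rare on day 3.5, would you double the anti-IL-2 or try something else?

Best answer. You are treating a combined phenotype as two jobs with separate controls. If the controls are coupled, forcing the missing half sacrifices the half you have, and can distract you from a signal that would deliver both.

Anti-IL-2 favours CXCR5 but withdraws support for FoxP3, so doubling it pushes towards CXCR5+FoxP3− cells. Your schedule also hits a peculiarity of this system: TGF-β arriving a day late gives FoxP3 with almost no CXCR5. You could titrate for weeks and wrongly blame the strain.

Move TGF-β to the moment of seeding, starting at 5 ng/mL, and remove anti-IL-2 altogether. Keep anti-IFN-γ and anti-IL-4 at about 10 µg/mL each. Add no IL-2, which suppresses CXCR5, and no IL-6 or IL-21, which erode FoxP3. One uninterrupted 3.5-day culture should give roughly 40% double-positives or better.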